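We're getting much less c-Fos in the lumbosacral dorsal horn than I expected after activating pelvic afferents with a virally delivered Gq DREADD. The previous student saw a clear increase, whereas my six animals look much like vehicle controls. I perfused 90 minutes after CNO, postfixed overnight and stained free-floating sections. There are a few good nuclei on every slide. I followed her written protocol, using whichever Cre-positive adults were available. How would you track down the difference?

Check DREADD expression first, because poor transduction is my leading suspect. Stain for the receptor's tag in L6 and S1 ganglia, or in the central terminals on your spare cord sections, alongside her tissue if possible. Since you used whichever adults were available, compare age at injection, sex and exact Cre line with her records, along with virus lot and expression time. Some delivery routes work much better in pups. If labeling is sparse, match her animals, use fresh virus and wait at least three to four weeks, or up to two months for retrograde labeling from the organ.

If expression is good, suspect the CNO. Make it fresh, confirm that it dissolves fully, check the dose (usually 1 to 3 mg/kg intraperitoneally) and watch for abdominal licking or contractions. If your driver is Piezo2-Cre, activating colonic afferents may sensitize males with little effect in females. Whether Fos follows that pattern is uncertain, so split your results by sex and include males as positive controls before raising the dose.

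Next comes sampling. The response concentrates in L6 to S1, in the superficial laminae, dorsal commissure and parasympathetic nucleus. These segments lie well rostral to their namesake vertebrae, so identify them by their roots.

Staining is least likely, since you see good nuclei and your timing is standard, although a weaker antibody lot could miss faint cells.

If the tag stain doesn't settle it, run two mice with CNO, two with vehicle and two with intracolonic capsaicin, stained together. Fos after capsaicin alone points to the DREADD or drug, while none anywhere points to histology or level. Ask her to watch an injection too, as written protocols often omit the crucial detail.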